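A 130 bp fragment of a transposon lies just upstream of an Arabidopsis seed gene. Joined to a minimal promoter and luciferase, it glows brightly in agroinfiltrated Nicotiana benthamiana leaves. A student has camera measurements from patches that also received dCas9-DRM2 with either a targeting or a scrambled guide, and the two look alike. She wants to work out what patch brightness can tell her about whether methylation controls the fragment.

Start with a simple model of a patch's light: L = P × E × B × f(m). Here P is the leaf's expression capacity, E is the fusion protein's untargeted effect, B is the effect of its binding, and f(m) is the fragment's activity at methylation level m.

With a scrambled guide, B is one and methylation stays near the level set by the host, h. With a targeting guide, methylation moves to t. Within one leaf, P and E cancel, so targeting/scrambled = B × f(t)/f(h).

A dead enzyme binds without editing, so its ratio is just B. Dividing gives:

R = (targeting/scrambled with active enzyme) ÷ (targeting/scrambled with dead enzyme) = f(t)/f(h).

Everything therefore depends on making t differ from h. Testing only DRM2 assumes that h is low. If the leaf has already methylated the fragment, t is close to h, and R is near one however much methylation matters. The procedure follows from this.

1. Always include dCas9 fused to the human TET1 catalytic domain, which can lower a high h. Keep active and dead DRM2 in case h is low.
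2. Test central and terminal guides separately, since editing appears local and may miss the relevant cytosines.
3. Pair every guide, including scrambled, with active TET1, dead TET1 and dCas9 alone within leaves. A shift shared by all three reflects B.
4. Check that a minimal-promoter reporter and a known methylation-independent element do not respond.
5. Test log R against zero across plants. For TET1, R below one means methylation supports activity, and R above one means repression. For DRM2, reverse these readings.
6. Measure h and t by bisulfite sequencing. Unless they differ, a null is inconclusive.
7. If h is saturated, integrate the fragment ahead of an aureobasidin A resistance gene in Saccharomyces cerevisiae, where h is zero. Express dCas9-MQ1(Q147L), compare growth with targeting and scrambled guides across at least eight colonies, and check reversal by methylation inhibitors. Yeast lacks plant regulators, so a negative does not settle the matter.

A high h has been inferred for only one element, and weak DRM2 would also leave t near h. Step 6 distinguishes these explanations.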